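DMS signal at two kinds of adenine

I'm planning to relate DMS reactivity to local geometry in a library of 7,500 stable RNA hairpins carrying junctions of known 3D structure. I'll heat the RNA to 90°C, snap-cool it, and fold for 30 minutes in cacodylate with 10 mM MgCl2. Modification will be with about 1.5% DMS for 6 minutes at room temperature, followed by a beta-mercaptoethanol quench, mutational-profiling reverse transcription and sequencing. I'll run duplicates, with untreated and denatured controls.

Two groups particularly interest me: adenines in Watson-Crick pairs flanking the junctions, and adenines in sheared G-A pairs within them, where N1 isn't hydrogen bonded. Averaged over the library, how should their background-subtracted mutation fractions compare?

Let's start at N1, where methylation produces the adenine signal. A Watson-Crick pair buries it in a hydrogen bond, so reaction largely requires opening. A sheared adenine pairs through N7 and its amino group, leaving N1 available, although stacking can restrict access.

Could fraying beside junctions erase the contrast? We would need flanking pairs to be open for a large share of the time. In stable hairpins with 10 mM magnesium, we expect roughly a few percent or less for most, with some looser exceptions.

Could the chemistry flatten it? We have about 160 mM DMS against presumably micromolar RNA, and six minutes consumes only a modest fraction. With exposed sites reacting at a few percent, we are far from saturation. Warmer, shorter treatments could increase fraying and change the ratio, but that doesn't affect our comparison at room temperature.

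We should therefore see clearly higher average mutation fractions at sheared G-A adenines. As rough estimates, we might get 0.5 to 2%, against 0.1 to 0.3% or less for flanking Watson-Crick adenines, a gap of severalfold to tenfold. Individual sites will overlap, and the exact ratio will be sensitive to background subtraction, but the ordering should hold.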